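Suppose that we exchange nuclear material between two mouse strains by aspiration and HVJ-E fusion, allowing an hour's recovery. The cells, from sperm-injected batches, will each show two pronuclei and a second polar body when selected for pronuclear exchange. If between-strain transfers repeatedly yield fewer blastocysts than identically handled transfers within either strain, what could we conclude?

Cells are being manipulated before their performance is judged, and manipulation can itself be a stimulus. Sealing a pipette onto a cultured neuron, for instance, excites its neighbours. Similarly, spindle transfer can restart an oocyte's meiosis before sperm arrives. Injecting first and transferring immediately can avoid this, although mixed reports make a local comparison necessary for such work.

That problem requires an egg still arrested and awaiting sperm. These cells have already been fertilized and have completed meiosis, so there is no arrest to break. Proceed as planned, and read the deficit against the within-strain controls as evidence that the mixed combination develops less well.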